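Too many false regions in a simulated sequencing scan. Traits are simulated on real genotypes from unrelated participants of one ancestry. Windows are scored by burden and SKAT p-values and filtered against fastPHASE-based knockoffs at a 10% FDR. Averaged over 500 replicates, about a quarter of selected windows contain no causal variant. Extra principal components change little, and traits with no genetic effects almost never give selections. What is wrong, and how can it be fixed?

Most likely, the problem is pairing fastPHASE knockoffs with marginal burden and SKAT tests. With these scores, hidden Markov model knockoffs can exceed the target FDR for common as well as rare variants, so dropping rare variants is no safeguard. The probable reason is that the copies don't fully preserve linkage disequilibrium (LD). A null window that tags a causal variant then carries signal that its knockoff lacks, and wins too often. This fits your controls, since the leakage needs real effects and principal components can't remove it. The clean null runs offer limited reassurance, because a single knockoff filter at 10% needs at least ten selections to report anything.

First rule out a counting problem, which needs no new simulations. Average the false proportion over all replicates, counting empty lists as zero, and score exactly the windows that entered the filter, without merging. Then locate the false windows. If they cluster in LD with causal variants, compare correlations between neighbouring originals with those between each original and its neighbour's knockoff, split by allele frequency. Outside tightly linked clusters they should match, and a shortfall in either frequency class supports the diagnosis.

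The fix I'd try is the sequential generator in KnockoffScreen, which was designed for sequence data. It predicts each variant from nearby variants and their existing knockoffs, then adds permuted residuals. Start with five knockoffs and about 100 kb of flanking sequence, and use its multiple knockoff threshold. Apply identical weights, variant masks and covariates to originals and copies. Adding fastPHASE clusters is slow, and inflation can persist even with the recommended 50.

If the correlations match and inflation remains, suspect tightly linked variants straddling window boundaries, since marginal burden and SKAT tests localise these poorly. Cluster variants correlated above about 0.75 and score discoveries by cluster, or fall back on group knockoffs over nonoverlapping LD blocks, accepting coarser resolution.

Try each change on 100 replicates with the same seeds, tracking power and FDR separately for common and rare variants. Validate the generator and score together, since the same knockoffs may behave well with a joint score such as lasso coefficients. With one valid knockoff, null windows should beat their copies about half the time.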